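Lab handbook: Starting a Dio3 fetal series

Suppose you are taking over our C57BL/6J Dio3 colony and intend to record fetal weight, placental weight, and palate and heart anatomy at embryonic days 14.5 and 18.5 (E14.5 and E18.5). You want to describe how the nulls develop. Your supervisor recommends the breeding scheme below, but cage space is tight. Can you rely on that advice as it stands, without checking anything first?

Yes, adopt the scheme without a pilot. In this line, offspring of two heterozygotes are light and have heavy placentas around E14.5 whatever their genotype. Palate and heart defects are worst and commonest in nulls, but reach some heterozygotes and wild types too. Siblings alone therefore give a misleading picture of normal. The only thing to verify is the gap you measure in your own litters.

1. **Set up wild-type × wild-type matings for both ages.** They expose a weight shift that all intercross siblings share.

2. **Run them at the same time as the intercrosses, with colony breeders of matching age and parity.** Mismatched parents could create a false phenotype.

3. **Record four groups.** These are nulls, heterozygotes, their wild-type littermates, and offspring of wild-type parents. Merging the last two would put affected fetuses into the normal reference.

4. **Compare within litters and between crosses.** The first comparison measures what a fetus's own genotype does, and the second finds what the first misses.

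5. **Treat the ages separately.** By E18.5, intercross fetuses are the heavier ones, although nulls only slightly, and the placental gap has mostly gone. Combining ages could cancel real differences.

6. **Score palates and hearts in every group, plot defects against weight, and look again near term.** At E14.5, low weight marks affected fetuses better than genotype does. That does not prove the defects are delays that will resolve.

7. **Confirm any gap between the wild-type groups.** Use litter means, tight mating windows and the heterozygotes' wild-type siblings as control breeders, because timing and breeder background can also separate crosses. If the gap remains, report both baselines.

8. **Before naming a cause, run reciprocal heterozygote × wild-type crosses and measure hormones.** Maternal deficiency and altered thyroid hormone exposure are plausible but unproven.

Reserve cages for both crosses from the first week.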